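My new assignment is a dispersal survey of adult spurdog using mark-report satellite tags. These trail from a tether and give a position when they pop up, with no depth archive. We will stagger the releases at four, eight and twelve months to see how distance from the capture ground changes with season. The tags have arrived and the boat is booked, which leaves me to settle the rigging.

These tags record less than archival ones, but they still pull on their mounts all day. If I wire them through muscle alone, comfortably behind the fin spine, the wires may work their way out in roughly six to seven months. My four-month group would look fine while both later groups were at risk.

I will therefore rig every fish for the full year, with the leading wire through the cartilage at the foot of the first dorsal spine. That means one silicone-backed plate on each side, with its leading hole over the spine's base. I will drive a hollow needle across there, expecting extra resistance, and run another parallel through the muscle at the rear holes. Once the wires are through and the plates fastened, the nylon loop should let the tag clear the fin with little slack to snag.

Before sailing, I need to open a similar-sized carcass and learn how to miss the hard spine and backbone. Experience with this anchor is sparse and may not transfer to my tag model, so I will compare actual and programmed release dates and inspect recaptures.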